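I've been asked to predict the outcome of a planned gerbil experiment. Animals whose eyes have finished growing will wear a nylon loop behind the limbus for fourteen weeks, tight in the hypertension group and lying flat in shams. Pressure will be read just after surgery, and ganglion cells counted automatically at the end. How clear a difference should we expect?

Most people would ask whether the eyes will outgrow their loops, but these are already full size. I'm more concerned that the sole baseline involves prolonged contact with something merely assumed to be passive. If it does some of the treatment's work, the comparison reports only the remainder. Uncoated steel can deplete recoverable virus so much during a long wet exposure that an effective antiviral coating seems to add nothing.

The flat loop could be our steel. I'd expect the groups to separate nicely in initial pressure, but their final counts may be close enough to suggest, falsely, that pressure does little harm.

In rats, a flat suture with room for forceps and no early spike can cause sustained hypertension within three to five weeks, even without growth. I don't know that gerbils follow suit. A pilot of at least five weeks, comparing flat loops, loose loops and unoperated animals, should tell us. I'll recommend very loose shams with visible clearance above the conjunctiva, weekly pressures to the endpoint, and a rule fixed in advance that 80% of readings fall below a cutoff based on normal gerbils.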